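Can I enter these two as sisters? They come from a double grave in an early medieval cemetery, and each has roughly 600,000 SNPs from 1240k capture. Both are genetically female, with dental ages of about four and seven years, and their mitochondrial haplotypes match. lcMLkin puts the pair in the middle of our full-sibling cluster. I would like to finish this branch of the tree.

Yes, enter them as sisters. A sibling call needs confirming along the chromosomes when the pair could also be parent and child, because lcMLkin can overestimate the unshared fraction of the genome even with plenty of SNPs. That would apply to two grown women. Your girls died at about four and seven, so neither could have been a mother, and full sisters is the only reading of this first-degree result left. Put them in one generation under the same parents, and carry on fitting that branch to their other relatives.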